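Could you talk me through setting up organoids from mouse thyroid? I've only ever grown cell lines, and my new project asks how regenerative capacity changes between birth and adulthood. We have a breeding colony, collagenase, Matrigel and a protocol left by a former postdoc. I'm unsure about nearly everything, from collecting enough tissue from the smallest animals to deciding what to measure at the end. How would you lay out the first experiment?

Start with a small adult pilot, then compare ages once you can reliably grow and passage the cultures. Follow the postdoc's protocol, using the figures below to fill any gaps.

Have someone show you the dissection on two or three adults. Remove the trachea with the thyroid attached, then peel off both lobes in cold buffer under a dissecting microscope. Mince and digest at 37°C in about 1 mg/ml collagenase, ideally with dispase, for 30 to 60 minutes. Pipette every ten minutes and stop when you see follicle fragments, which establish more easily than single cells.

Wash, spin at 300 g for five minutes and resuspend in at least 70% Matrigel. Thaw it overnight on ice and keep it cold, since it sets as it warms. Plate 30 µl domes in a warm 24-well plate, set them upside down for 20 minutes at 37°C and add 500 µl medium. A typical recipe is Advanced DMEM/F12 with B27, EGF, FGF10, Noggin, R-spondin and TSH, plus 10 µM Y-27632 initially. Feed every two to three days and passage at one to two weeks.

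For the comparison, I'd use postnatal day 3, day 21 and eight weeks, aiming for four independent preparations per age. Begin by pooling five to eight pups, three weanlings or two adults. Each pool counts as one replicate, so use different litters and process the ages side by side. Practise on pups first, and shorten their digestion.

Make your main measurement the percentage of cells that form organoids. Dissociate further with TrypLE, strain, and seed about 5,000 live cells in each of three domes. Count structures over 50 µm on day 10, then reseed equal numbers over three passages to assess self-renewal. Stain for NKX2-1, PAX8 and thyroglobulin, since contaminating airway cells also grow and express NKX2-1. Fix a spare lobe at each age for Ki67, so you can compare your cultures with growth in the animal.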